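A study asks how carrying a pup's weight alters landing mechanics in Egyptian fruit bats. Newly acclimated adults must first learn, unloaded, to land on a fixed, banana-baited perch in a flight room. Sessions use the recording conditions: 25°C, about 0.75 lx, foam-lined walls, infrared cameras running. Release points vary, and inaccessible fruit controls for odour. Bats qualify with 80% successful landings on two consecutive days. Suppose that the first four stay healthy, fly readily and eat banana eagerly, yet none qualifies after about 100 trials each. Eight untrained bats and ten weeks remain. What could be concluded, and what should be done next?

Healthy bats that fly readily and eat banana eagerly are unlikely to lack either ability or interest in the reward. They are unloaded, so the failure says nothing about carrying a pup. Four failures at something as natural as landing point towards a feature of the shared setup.

Does a room that suits recording also suit first learning the task? Several of its features could interfere, and no argument from this description picks out one of them. What helps is something found only by experiment. Despite their night vision and echolocation, naive Egyptian fruit bats can fail to learn where a perch is at around 0.75 lx, whereas bats taught in a lit room can go on finding it at that dim level. The evidence is limited and the reason is unsettled. We can therefore conclude only that this arrangement did not train these four, with lighting the first thing to test.

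Raise the light to about 28 lx, an empirical working value, and fly the same four with everything else unchanged. A clear rise in perch landings would support the explanation and be the signal to start the other eight under that light. Train each to 80% on two consecutive days, then lower the light to 0.75 lx without moving the perch. Begin loaded recordings only after the bat has qualified again in the dim room.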